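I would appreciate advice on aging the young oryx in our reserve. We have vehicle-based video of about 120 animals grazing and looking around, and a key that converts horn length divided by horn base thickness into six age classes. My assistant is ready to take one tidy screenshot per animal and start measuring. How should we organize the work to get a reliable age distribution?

Compare many frames of each oryx before measuring any, and choose the one where the horn stands most nearly at right angles to your viewing direction. Watch it lengthen and shorten relative to its base as the head moves, then measure both dimensions in that best frame.

A tidy screenshot gives little warning that a horn leans toward or away from you. Projected length equals real length multiplied by the cosine of that lean, so 25 degrees removes about 9% while thickness barely changes. Animals just above a class boundary slip below it, making the herd look too young.

I cannot say how often that will happen with your key. Have your assistant score a random subset twice, using the first acceptable view and the best view. Tabulate the share that move and their average signed shift by original class, bootstrap the intervals, and join classes that prove unstable.

Keep animals glimpsed only briefly, but use broad age groups and acknowledge the likely underestimate. Individual differences in horn growth will remain whichever frame you choose.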